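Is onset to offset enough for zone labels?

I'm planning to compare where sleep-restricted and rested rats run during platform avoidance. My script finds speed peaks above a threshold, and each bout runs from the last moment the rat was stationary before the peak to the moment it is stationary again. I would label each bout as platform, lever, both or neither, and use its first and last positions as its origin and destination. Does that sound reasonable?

Yes. What settles it is that your bouts begin and end with the rat at rest.

Zone labels need more care when a bout consists only of the frames above a speed threshold. The rat can already be travelling before such a bout starts and still be travelling after it ends. For brief darts in platform avoidance, including another second at either end can make a large group difference undetectable or bring a new one out. With bouts like those, you would label with and without the extra second on each side and report both results.

Your threshold only selects which movements to keep. The boundaries come from the stops, so each bout already contains that movement's origin and destination. Extra track would add time spent standing still, or pieces of neighbouring movements.

Go ahead with your script. Label the zones touched between onset and offset, take the endpoints as origin and destination, work out the shares for each rat, and compare the sleep-restricted and rested groups.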